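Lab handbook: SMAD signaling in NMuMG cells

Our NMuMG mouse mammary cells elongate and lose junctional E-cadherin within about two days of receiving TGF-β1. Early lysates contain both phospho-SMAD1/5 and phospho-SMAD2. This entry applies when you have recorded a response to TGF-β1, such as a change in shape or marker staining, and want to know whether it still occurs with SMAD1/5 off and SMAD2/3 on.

1. Run a time course and harvest at the peak, typically one hour, because a fading signal can be mistaken for inhibition.
2. **Treat with both 1 µM LDN-193189 and 0.125–0.25 µM SB-431542.** LDN-193189 suffices against BMP but leaves part of the TGF-β signal, perhaps because inactive ACVR1 still delivers SMAD1/5 to TGFBR1. Low SB-431542 removes that part while largely preserving SMAD2 phosphorylation.
3. Run unstimulated, vehicle, single-inhibitor, and 10 µM SB-431542 controls. These define baseline, full response, each drug's contribution, and loss of both arms.
4. Test LDN-193189 against BMP4, since a surviving band after TGF-β does not mean the stock has spoiled.
5. Blot both phosphoproteins and keep the lowest SB-431542 dose that brings the combination's phospho-SMAD1/5 to baseline. Excess costs you phospho-SMAD2.
6. Judge inhibition from the blot. LDN-193189 alone can inhibit the mesenchymal transition even while some phosphorylation remains.
7. Where feasible, confirm the phenotype by deleting SMAD1 and SMAD5, because partial knockdown can hide a requirement.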